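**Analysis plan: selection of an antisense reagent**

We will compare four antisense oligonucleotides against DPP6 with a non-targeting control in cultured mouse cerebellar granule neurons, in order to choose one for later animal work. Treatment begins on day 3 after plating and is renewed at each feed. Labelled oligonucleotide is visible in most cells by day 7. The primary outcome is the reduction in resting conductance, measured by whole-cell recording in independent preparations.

The primary analysis will use interleaved recordings from days 14–18 after plating, with G = ΔI/ΔV measured near rest. Controls must show strong repetitive firing and no daily trend in resting potential or input resistance. At days 8–10 these neurons are still developing, so an effective reagent could appear inactive even against age-matched controls. Because this timing rests on qualitative experience with hairpins, we will pilot control and treated cells on days 10, 14 and 18 before locking the window. Any shortfall in cells will be met with additional preparations, never earlier recordings.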